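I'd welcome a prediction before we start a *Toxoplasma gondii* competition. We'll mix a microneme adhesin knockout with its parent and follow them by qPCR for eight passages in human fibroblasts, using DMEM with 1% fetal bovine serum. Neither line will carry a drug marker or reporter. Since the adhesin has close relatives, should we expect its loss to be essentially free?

People usually ask about the burden of a selection cassette, but you won't have one.

I'd look instead at your reliance on one culture recipe. What a deletion costs can shift with the environment, so a tie under one set of conditions leaves the others open. Your lines may well stay level in 1% serum, and you might then credit the related adhesins with covering a loss that would be expensive in another medium.

I can't say that this happens in your system. My suspicion comes from its relative *P. falciparum*, where the supplement can strongly affect the price of losing an invasion ligand. Without EBA-140, parasites can show hardly any disadvantage in AlbuMAX, a serum substitute, but about ninefold more in human serum. No mechanism is established, so don't assume that more serum means more cost.

To find out, add a concurrent competition with a different supplement, such as 10% serum, keeping the base medium and fibroblast batch identical. Passage each line alone twice in each medium, then mix 1:1 in replicate flasks. Sample every passage, test whether the log-odds slopes differ between media, and claim no detectable cost only for the media in which you find none.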